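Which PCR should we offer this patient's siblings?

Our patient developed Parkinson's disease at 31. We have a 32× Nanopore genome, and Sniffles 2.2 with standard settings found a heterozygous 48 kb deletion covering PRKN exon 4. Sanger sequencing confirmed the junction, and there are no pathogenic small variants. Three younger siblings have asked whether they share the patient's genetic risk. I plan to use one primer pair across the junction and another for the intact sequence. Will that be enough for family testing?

**Best answer**

It will be enough only if that deletion is the family's sole pathogenic variant, and your patient's genotype is still undetermined. If there is a second one, your assay could label a sibling with two damaged copies a carrier.

Confirming the junction says nothing about the rest of the other allele. Sniffles can get one deletion right and omit a bigger one, because candidates over 50 kb must pass a coverage filter. Depth in the middle has to fall below about 0.66 of the flanks, which leaves little room for noise around the expected 0.5.

Before ordering primers, do the following.

1. Most importantly, graph the patient's binned depth through PRKN and a few megabases beyond each end. Use normal regions to pick bins that separate real shifts from scatter. Divide by the diploid baseline and double the result. One copy suggests a deletion, three a duplication and four a triplication.

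2. Repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and see what is added. A missing deletion may reappear, but insist on matching depth and junction reads.

3. Follow up any raised plateau even without a call. Large gains can escape both looser filters and NGMLR realignment, and overlapping calls can be many times too long. Their edges must agree with the depth steps.

4. Establish whether any two variants lie on opposite alleles. MLPA cannot tell you, and it can make neighbouring deletions in trans look like one. If reads do not link them, request optical mapping at over 100× with a molecule N50 above 230 kb.

Then give the siblings an assay for each variant. Design junction primers from sequencing, since optical positions can be kilobases off. Your original plan stands if all other exons have normal dosage and neither calling route yields a credible second variant.

These settings have had little validation, so run a known positive alongside your patient.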